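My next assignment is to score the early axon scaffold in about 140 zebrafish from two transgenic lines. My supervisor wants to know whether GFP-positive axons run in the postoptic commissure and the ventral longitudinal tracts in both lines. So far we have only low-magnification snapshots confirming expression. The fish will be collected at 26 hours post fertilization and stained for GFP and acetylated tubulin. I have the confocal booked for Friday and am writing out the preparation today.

From about three days onward, a zebrafish's eyes, jaw and gills conceal the underside and flanks of its brain, which is why people isolate the brain at all. With 140 larvae of that age, I would avoid a dozen hours of dissection by fixing in 2% trichloroacetic acid, digesting briefly in collagenase and swirling until the brains came loose. The price would be indistinct bright-field anatomy and poor preservation of certain antigens.

My fish will be 26 hours old. The jaw and gills will not have developed, the eyes will be small, and the head will be nearly transparent. I can see the early tracts in an intact embryo, so there is no dissection to save. Ordinary whole-mount staining is the right choice, and it handles this number easily in a few tubes.

1. I will remove the chorions, confirm the stage and anesthetize the embryos, keeping the two lines separate.
2. I will fix them in 4% paraformaldehyde in PBS overnight at 4°C.
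3. I will wash several times in PBS with Triton X-100 to remove fixative and permeabilize the tissue.
4. I will block for an hour in the same buffer with 5% normal goat serum and 2% bovine serum albumin.
5. I will add both primary antibodies, starting at 1:1,000, and leave them overnight at 4°C.
6. After thorough washing, I will apply fluorescent secondaries at 1:500 for another cold night, protected from light.
7. I will wash again, remove any yolk that obstructs positioning, and mount the embryos whole, using frontal views for the commissure and side views for the longitudinal tracts.

On Friday I will confirm that the tubulin signal is continuous in the first few embryos, then score the overlap with GFP in the rest. Fixing on Monday leaves enough time for all of this.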